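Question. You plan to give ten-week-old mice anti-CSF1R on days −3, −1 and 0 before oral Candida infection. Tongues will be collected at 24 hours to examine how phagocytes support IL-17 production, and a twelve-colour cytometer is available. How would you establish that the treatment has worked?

Model answer. Any test of success assumes which cells a reagent picks out, usually from experience elsewhere. Unfamiliar material may contain additional targets, which are then mistaken for the expected one. The dye QUMA-1, for instance, reports folded RNA in human cells, but much of its signal in malaria parasites comes from DNA.

Here the borrowed assumptions are that blockade removes macrophages and that CD64 identifies them. Tongue Langerin⁺ dendritic cells are CD64-high, so their loss could pass for macrophage depletion. On limited evidence, and for unknown reasons, this regimen largely removes them while leaving Langerin⁻ macrophage-like numbers roughly normal.

I would release intraepithelial cells with trypsin, collagenase IV and DNase I, then split CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b. Success means a fall in absolute Langerin⁺ counts against infected isotype controls.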